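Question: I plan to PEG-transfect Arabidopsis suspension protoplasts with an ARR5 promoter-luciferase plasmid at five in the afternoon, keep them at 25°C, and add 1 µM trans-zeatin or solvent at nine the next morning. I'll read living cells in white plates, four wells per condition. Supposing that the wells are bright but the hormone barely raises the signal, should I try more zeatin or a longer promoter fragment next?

Best answer: Before changing either, notice that you're treating an unstimulated system as switched off. Such systems often run at a low level, and a small remainder can have a large effect. In E. coli, deleting an enzyme that supplies a surface sugar should stop an antibacterial protein that needs the sugar from making cells leak. They leak almost normally, possibly because enough sugar remains.

Your plasmid is expressed without hormone, and it gets sixteen hours' head start. The accumulated luciferase probably swamps whatever zeatin adds. With background B and hormone-dependent signal S, fold induction is 1 + S/B, so bright mock wells push it towards one, and you could discard a perfectly good promoter.

Shorten the rest first. An overnight wait can hide most of the reporter's induction even though the cells' own genes still respond. Transfect in the morning, split the cells six hours after the washes, and add D-luciferin to 200 µM. Read every five minutes for an hour, add your 1 µM zeatin or solvent, and resume at once. Expect a fast promoter to peak one to two hours later.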